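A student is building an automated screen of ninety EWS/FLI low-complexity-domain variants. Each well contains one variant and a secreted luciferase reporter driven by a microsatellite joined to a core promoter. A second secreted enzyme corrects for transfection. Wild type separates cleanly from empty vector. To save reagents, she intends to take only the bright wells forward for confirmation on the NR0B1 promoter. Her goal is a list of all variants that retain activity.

Question 1. Which variants could her plan lose?

Answer. It would discard any that barely activate an isolated repeat but work well in its native promoter. Such variants can retain partial endogenous activity, and good wild-type controls give no warning of them.

Question 2. How should she arrange and score the screen?

Answer. She should test all ninety on both the isolated repeat and about 1.6 kb of NR0B1 promoter containing the same allele and the start site. She needs wild type, empty vector and an EWS-domain deletion, with comparable protein levels. For each reporter, F is normalized signal divided by its empty-vector value, and relative activity is (F_variant − 1)/(F_wild-type − 1). Only variants within the deletion's replicate range on both count as inactive in these assays.

Question 3. Does native-promoter activity establish normal function?

Answer. No. She must delete the repeat to test dependence on it, then compare endogenous rescue across many genes with wild type, sampling every class. Evidence is too limited to predict how many variants will be context-dependent.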